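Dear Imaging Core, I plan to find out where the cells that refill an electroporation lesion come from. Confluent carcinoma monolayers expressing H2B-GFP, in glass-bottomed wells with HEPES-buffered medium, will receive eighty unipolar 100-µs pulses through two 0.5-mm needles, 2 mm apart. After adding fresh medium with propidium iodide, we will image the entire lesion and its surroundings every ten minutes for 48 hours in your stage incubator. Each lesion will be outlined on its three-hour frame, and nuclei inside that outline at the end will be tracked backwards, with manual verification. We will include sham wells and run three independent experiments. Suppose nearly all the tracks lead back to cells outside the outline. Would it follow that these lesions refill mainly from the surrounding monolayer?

A nucleus inside the outline at 48 hours could descend from a cell that crawled in, one that survived in place, or one that detached and settled there. The inference holds if the recording can distinguish these histories.

Survivors might initially be mistaken for dead cells. Reversibly permeabilised cells can admit propidium iodide, and unipolar pulses can acidify the medium near the anode enough to dim GFP despite HEPES. However, fresh medium should restore the pH, and origin is assigned by tracking rather than by dye uptake. A survivor that regained fluorescence would produce a track beginning inside the outline, so it would not be counted as an immigrant. A floating cell that settled would likewise appear abruptly. Dead nuclei retaining GFP would stay put and stain red, and could hardly generate tracks leading outside.

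The medium change may remove loosened cells, and electrode products may add to the killing. Both affect what kind of lesion forms, which would matter for claims about tissue or purely electrical injury. The conclusion, though, concerns only these lesions.

The outline could also misplace the source. By three hours, resealing should be largely complete, while the edge will have advanced perhaps a few tens of micrometres, as a rough estimate, into a lesion on the millimetre scale. Earlier frames capture that movement, and any delayed death beyond the outline is also recorded. Finally, identities could be swapped during crowding or division, but cells generally move much less than a nuclear diameter in ten minutes. H2B-GFP stays with the chromosomes through mitosis, and manual verification over the entire lesion makes it unlikely that an expanding internal colony would be credited to the margin.

The stated result would support, with high confidence, the reading that these lesions refill mainly from the surrounding monolayer over 48 hours, counting both incoming cells and their descendants. The risk of a hidden internal source is small, and the experiment should go ahead as planned.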